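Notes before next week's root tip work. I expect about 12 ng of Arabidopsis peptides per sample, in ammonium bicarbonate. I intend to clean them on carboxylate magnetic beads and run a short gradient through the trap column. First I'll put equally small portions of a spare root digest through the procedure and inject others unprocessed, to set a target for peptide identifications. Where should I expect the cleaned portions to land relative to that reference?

They should land below it if I use the beads alone. Cleaner sounds better, but with so little peptide, plain SP2 costs identifications.

I can do better by putting polyethylene glycol in first. Around 10 ng, 0.1% mixed-length PEG gives roughly a tenth more identifications than unprocessed digest, with more signal too. Hydrophobic peptides gain most, so it probably limits sticking to surfaces, whether during clean-up or later in the vial or LC.

Would SDS serve instead? No, at this scale 0.1% still leaves a small loss, and on a 15-minute gradient 1% broadens peaks and costs about three quarters of identifications.

So I need equal parts PEG 200, 400, 600, 3000, 4000 and 8000 at 2% total in water. Adding 0.75 µL to 14.25 µL of digest gives 0.1%, and a tenfold diluted stock gives 0.01%. I'll run both beside plain SP2 and unprocessed digest, with the vial additive matched. The root tips will get the smaller dose unless the larger improves counts or signal with peaks just as narrow.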